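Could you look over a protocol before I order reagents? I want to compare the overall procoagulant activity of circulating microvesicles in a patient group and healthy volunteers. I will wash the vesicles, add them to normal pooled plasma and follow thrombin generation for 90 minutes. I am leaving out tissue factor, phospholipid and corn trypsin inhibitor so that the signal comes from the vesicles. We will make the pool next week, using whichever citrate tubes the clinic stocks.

Keep those omissions, but order inhibitory antibodies against human tissue factor pathway inhibitor (TFPI). Otherwise TFPI will damp this weak trigger, and many volunteer curves may remain unfinished, with inflated peaks, poor duplicates and no endogenous thrombin potential.

Choose the tubes deliberately too, because the blank must stay flat with that brake removed. Use low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, and discard the first. Spin at 2,000 g for 15 minutes at room temperature, pool, respin and store at −80°C.

On the day, incubate plasma with antibody for 15 minutes at 37°C, titrating from a starting point of 100 µg/mL. Combine 70 µL with 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Calibrator wells need the same treated plasma. Warm for 10 minutes, add calcium and substrate, and record for 90 minutes.

The supporting evidence is limited, especially for tube choice, so first confirm flat treated blanks and complete volunteer curves. Then compare peak thrombin, which describes the isolated vesicles rather than each patient's plasma.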